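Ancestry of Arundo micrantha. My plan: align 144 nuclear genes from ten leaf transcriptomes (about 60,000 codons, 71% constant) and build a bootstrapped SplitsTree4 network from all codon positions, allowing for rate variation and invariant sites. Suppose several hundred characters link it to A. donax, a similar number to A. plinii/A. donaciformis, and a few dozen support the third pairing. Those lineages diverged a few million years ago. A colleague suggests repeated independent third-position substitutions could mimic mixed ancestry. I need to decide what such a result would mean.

Two strong, similarly supported splits and a weak third suggest that A. micrantha has ancestry from both lineages.

Could repeated substitutions produce that? They would need to hit hundreds of the same sites independently and favour one wrong pairing. Over a few million years, synonymous divergence should be roughly a few percent, far from saturation, so parallel changes will be uncommon. They should also support the two wrong pairings about equally, unless rates or base composition differ sharply, which is unlikely in such close relatives. The third pairing therefore gives a rough measure of the background: a few dozen characters, about a tenth of what needs explaining. Incomplete lineage sorting likewise predicts one dominant pairing and two equal minor ones, so it does not fit either.

The mixed-ancestry reading holds, and I will keep all codon positions. I would interpret the result as good evidence that A. micrantha arose through hybridization, with substantial contributions from the A. donax lineage and the A. plinii/A. donaciformis lineage.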